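Brain researchers correlate spinal fluid proteins with MRI measures of water movement to link synaptic trouble with white matter damage. Enlarged fluid cavities, however, may both dilute the proteins and contaminate the images, possibly creating the association. The analysis is therefore repeated with cavity volume included.

Geneticists sometimes count chromosomes using sequencing that records DNA contacts. The inactive X is overcounted, possibly because its folding changes how many internal contacts are recovered. Counting only contacts between chromosomes avoids the excess. In both cases, form seems to leak into a measurement of amount.

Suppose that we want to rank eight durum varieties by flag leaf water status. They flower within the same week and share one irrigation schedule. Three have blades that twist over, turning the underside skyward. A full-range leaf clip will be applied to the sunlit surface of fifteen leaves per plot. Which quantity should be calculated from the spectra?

Here too, the groups differ in a matter of form that can enter the score. Leaf face corresponds to cavity size or folding, and apparent water to the amount being estimated. The analogy cannot supply the direction, but in wheat the twisted varieties will gain on indices contrasting near-infrared with 1600 nm, and might be selected for water they lack.

The lower face reflects more around 860 nm and less near 1600 nm, and both differences raise such indices. Structure or composition is probably responsible, since the strong water bands point to the upper face. Unlike cavity size, face can be chosen, so scan both sides and test each index for a paired difference. Rank varieties on one anatomical face, or on equivalent water thickness fitted with the PROSPECT leaf model, which has no detectable face bias.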